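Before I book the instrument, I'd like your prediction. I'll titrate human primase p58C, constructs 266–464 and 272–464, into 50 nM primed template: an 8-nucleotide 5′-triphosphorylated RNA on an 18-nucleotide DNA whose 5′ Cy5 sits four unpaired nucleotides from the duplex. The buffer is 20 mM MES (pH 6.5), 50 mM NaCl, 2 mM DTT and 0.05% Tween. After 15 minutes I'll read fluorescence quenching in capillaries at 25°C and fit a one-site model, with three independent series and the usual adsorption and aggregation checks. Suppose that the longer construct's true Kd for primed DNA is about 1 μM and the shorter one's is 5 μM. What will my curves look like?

I start with the concentrations. At 50 nM, the template is 20-fold and 100-fold below the two dissociation constants, so free protein is essentially total protein and the midpoints should report affinity. Fifteen minutes should be ample for micromolar binding to equilibrate.

Could the protein be binding Cy5 itself? To distort these fits, it would need an independent affinity for the dye in the low micromolar range. Incidental dye binding is usually much weaker, and Tween discourages it, whereas the triphosphorylated primer junction is the natural ligand of p58C. Contact with the dye after the protein has bound the substrate would simply report occupancy. Competition with unlabelled primed template would confirm this, but I don't expect dye binding to dominate.

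I also wonder whether the dye is close enough to respond. The domain recognises the primer's 5′ end and the adjoining 3′ template overhang, while Cy5 lies beyond the opposite end of the duplex. Eight base pairs span only roughly 2.5 nm, however, which is comparable to the domain's size, and the four-nucleotide tether is flexible. A change in the dye's environment is therefore plausible. I can't predict its size, but even a quench of roughly 10% should be usable with consistent loading.

I expect two saturable decreases in fluorescence, hyperbolic on a linear concentration axis and sigmoidal on a logarithmic one. The midpoint should be near 1 μM for 266–464 and 5 μM for 272–464, a rightward shift of 0.7 log units. The transitions will run from 10% to 90% bound over about 0.1–9 μM and 0.6–45 μM, respectively. I would book the instrument, titrate from about 10 nM to 50–100 μM in matched buffer if solubility allows, and fit the two amplitudes separately.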